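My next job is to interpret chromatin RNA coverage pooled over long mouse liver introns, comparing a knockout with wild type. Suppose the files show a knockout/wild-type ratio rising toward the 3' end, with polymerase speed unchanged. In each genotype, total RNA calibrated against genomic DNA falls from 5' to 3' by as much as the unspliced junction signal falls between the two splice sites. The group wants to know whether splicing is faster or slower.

Intronic signal can come from both growing transcripts and excised lariats. Growing transcripts favour the 5' end, which is made first, while lariats degraded from 5' to 3' favour the other end. Those gradients can cancel only when degradation is no faster than elongation.

I would worry about a hidden slope if the calibrated total RNA were flat or rising. That is when I'd need to fit both fractions with a lariat term before trusting chromatin. Here, though, total RNA declines in both genotypes, as is typical of long mouse introns. Its decline also matches that of the unspliced junctions, which excised introns don't contain. Lariats aren't shaping this slope, and I can use the ordinary nascent reading.

That gives S(x) = F × [(L − x)/v + 1/ks], for position x, intron length L, initiation F, speed v and splicing rate ks. Initiation scales all positions equally. A longer wait for splicing adds proportionally most near the 3' end, where the transcription term is smallest. With v unchanged, that explains the rising ratio. I'll fit the usual model and report slower splicing in the knockout.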